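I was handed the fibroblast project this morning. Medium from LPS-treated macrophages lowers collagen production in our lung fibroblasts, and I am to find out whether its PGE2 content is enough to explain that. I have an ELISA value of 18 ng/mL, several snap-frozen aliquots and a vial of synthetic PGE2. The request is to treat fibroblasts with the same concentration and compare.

Multiplying by 2.84 gives me about 51 nM, but is all of that PGE2? Those macrophages also make PGD2 and thromboxane, which the antibody might count. If I overdose, I could wrongly conclude that PGE2 is sufficient. An indomethacin control won't settle it, because the related lipids would vanish too.

So I need liquid chromatography with tandem mass spectrometry. I'll ask the facility to add 2 ng of PGE2-d4 to each 1 mL before extraction, and to show with standards that PGD2 elutes separately. They can convert the PGE2/PGE2-d4 area ratio to nanograms against a standard curve. Dividing by the starting volume gives my dose.

Not every lab finds that ELISA reads high, and the cause is unproven, so I'll divide ELISA by mass spectrometry values for paired aliquots. Ratios near one would support our kit here.

If I can't get instrument time, I'll call the 18 ng/mL immunoreactive prostaglandins, titrate down in threefold steps over a hundredfold range, and make no claim of matching.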